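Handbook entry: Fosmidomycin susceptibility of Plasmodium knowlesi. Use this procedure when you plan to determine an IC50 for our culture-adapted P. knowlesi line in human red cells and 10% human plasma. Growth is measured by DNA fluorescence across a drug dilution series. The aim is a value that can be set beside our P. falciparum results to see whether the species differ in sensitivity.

A single curve per species can confuse a difference in medium with a difference in biology. Cultured P. falciparum NF54 is partly shielded from fosmidomycin by lipid salvaged from 10% plasma, and its IC50 falls around threefold on delipidation. That finding belongs to NF54, so test for it in P. knowlesi and apply no correction factor.

1. Assign the same plasma donor, lot and concentration to both species. This matters most, because media that grow parasites equally well can still change their response to this drug.
2. Withdraw 20 mL of that plasma for delipidation by solvent extraction, and retain the rest intact. Splitting one lot keeps donor differences out of the test.
3. Dialyze the treated plasma against 5 L of 0.9% saline overnight, so that leftover solvent does not harm the cultures.
4. Make up each plasma at 10%. Add palmitate and oleate at 30 µM each and cholesterol at 6 µM to the delipidated medium to support growth.
5. Include drug-free wells in each medium, and confirm that P. knowlesi grows similarly in both. An IC50 from a struggling culture is hard to interpret.
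6. Titrate fosmidomycin in the two media in parallel for 72 hours, with identical red cells and detection. Perform three runs to distinguish a shift from scatter.
7. If delipidation reliably lowers the IC50, list both values. The medium then matters, but the test cannot say which lipid is involved or whether processing contributed. If the values match within error, retain the ordinary medium for this lot. A match does not exclude salvage in both arms.
8. Never label delipidated plasma or lipid-rich albumin as free of salvage. In P. falciparum, the prenol kinase protects in both, and a baseline without that protection calls for a kinase knockout, where one exists.
9. Compare the species only within a matched medium, and enter its lipid source, lot and percentage with each result.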